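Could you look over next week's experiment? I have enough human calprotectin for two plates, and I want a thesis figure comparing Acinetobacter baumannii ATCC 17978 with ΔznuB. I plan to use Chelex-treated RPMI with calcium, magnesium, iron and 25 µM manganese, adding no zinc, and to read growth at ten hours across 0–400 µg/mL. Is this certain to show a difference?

No, because results vary from lab to lab, but it is the right design for your strain. With both metals scarce, wildtype grows feebly too and the comparison hides the defect. Manganese alone brings out the mutant's heightened sensitivity.

Reserve part of plate one for both strains at 0 and 100 µg/mL calprotectin, with neither metal, each alone at 25 µM, and both. You want to see manganese create a separation and zinc erase it. Fill the remainder with your planned series, keeping 25 µM manganese and no zinc, and use plate two for an independent repeat.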